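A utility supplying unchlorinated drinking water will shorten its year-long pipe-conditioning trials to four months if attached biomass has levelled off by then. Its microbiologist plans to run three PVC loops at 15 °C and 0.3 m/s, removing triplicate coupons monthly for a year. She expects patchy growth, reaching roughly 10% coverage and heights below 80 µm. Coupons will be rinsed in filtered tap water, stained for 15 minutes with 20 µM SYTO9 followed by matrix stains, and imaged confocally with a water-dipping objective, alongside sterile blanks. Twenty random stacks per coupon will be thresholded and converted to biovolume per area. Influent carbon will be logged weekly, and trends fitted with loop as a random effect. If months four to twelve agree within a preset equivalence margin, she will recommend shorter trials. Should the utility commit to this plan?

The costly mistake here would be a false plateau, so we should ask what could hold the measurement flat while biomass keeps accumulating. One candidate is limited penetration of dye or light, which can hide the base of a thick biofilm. Could the same thing hide the centre of a small, dense patch? The stated dimensions cannot tell us, and the answer comes from limited experimental evidence on these biofilms. Even at 10% coverage and heights below 80 µm, brief SYTO9 staining can leave clusters looking hollow. Poor penetration is the likely but unproven cause. Thresholding scores those cores as empty, so biovolume can level off while cell numbers rise severalfold.

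Vertical sections through her largest clusters would flag this at no extra sampling cost, but a dark core could also be a real cavity. The smallest decisive check is a cell count from the same coupons. If clusters are solid and counts are flat, we can believe the plateau. If counts rise while biovolume stays flat, the images are missing growth. If cores are dark but counts are flat, cell numbers have settled and biovolume is only a lower bound.

The utility should therefore require two monthly additions. She should inspect XZ and YZ sections, and sonicate half of each coupon for three minutes, scrape it and count cells by flow cytometry. Trials should be shortened only if counts per area also agree from month four onward.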